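Real effects can vanish when a sham does some of what the treatment does.

In mouse memory experiments, light is used to manipulate sensitised neurons. Shone during the delay and test, it can abolish preference for a new maze arm even in unsensitised controls, perhaps through distraction, so deficits become undetectable.

In fly anatomy, a protein that stops neurotransmitter release is compared with an inactivated copy. The copy can nudge nerve branching the same way, possibly through leftover function, narrowing the gap that researchers hope to measure.

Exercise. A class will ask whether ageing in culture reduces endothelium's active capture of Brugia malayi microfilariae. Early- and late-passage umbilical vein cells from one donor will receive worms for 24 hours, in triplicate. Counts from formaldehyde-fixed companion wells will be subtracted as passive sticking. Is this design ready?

Solution. The companion wells are the sham, and they too may produce the outcome being scored. Fixed endothelium can collect upwards of ten times the live count, so subtraction could erase active capture at both ages. The evidence is limited and laboratories differ, so the class should check, studying fixation separately as a change to the surface.

Estimate passive sticking with sodium azide instead. For each passage, find the lowest dose that inactivates cells in two hours at 37°C without opening gaps. Rinse five times with warm PBS, and accept the baseline only if cells stay inactive and confluent, and worms motile, through 24 hours.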